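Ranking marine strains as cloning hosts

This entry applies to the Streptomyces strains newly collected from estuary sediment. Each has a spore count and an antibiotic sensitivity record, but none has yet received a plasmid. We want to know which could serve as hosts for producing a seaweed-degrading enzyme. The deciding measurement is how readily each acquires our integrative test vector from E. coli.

1. Mate every strain on both casein starch and soy flour mannitol agar, each with 10 mM MgCl₂. The customary soy medium alone can make a usable host score zero. Evidence across strains is sparse, so compare directly.
2. Test S17-1 alongside ET12567/pUZ8002, since a methylating donor sometimes improves transfer more than tenfold.
3. Hold plates ten days or longer and restreak glossy, bald colonies selectively without added magnesium or calcium. These salts can disguise true exconjugants.
4. Divide confirmed exconjugants by recipient colony-forming units. Rank each strain by its best combination, since that is what you would use.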